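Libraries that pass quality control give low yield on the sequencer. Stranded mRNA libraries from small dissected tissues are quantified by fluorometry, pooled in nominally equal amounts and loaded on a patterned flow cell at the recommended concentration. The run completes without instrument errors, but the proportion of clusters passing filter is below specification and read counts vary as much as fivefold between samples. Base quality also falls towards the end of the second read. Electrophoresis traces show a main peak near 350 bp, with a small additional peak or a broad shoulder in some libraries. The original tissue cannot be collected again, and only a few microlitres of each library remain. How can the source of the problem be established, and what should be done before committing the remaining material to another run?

The likeliest cause is adapter dimers, which cluster preferentially, compounded by inaccurate molarities.

Check the existing data first. Dimers give a 120–150 bp peak and adapter sequence from the start of read 1. A high molecular weight shoulder suggests overamplified bubble products, which fluorometry underestimates. High occupancy with low passing filter indicates overloading, while low occupancy indicates underloading. If PhiX also performed poorly, ask Illumina to review the run, although some read 2 decline is normal.

Dilute 1 µl of each library for qPCR and rebalance using those values and the first run's usable read counts. Pool before cleaning to limit losses, perform a 0.8× bead cleanup, then repeat the trace and qPCR. Bubble products sequence normally once properly quantified.

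Confirm balance on a small run, keeping half the material back. Reamplify only exhausted libraries, using about four cycles.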